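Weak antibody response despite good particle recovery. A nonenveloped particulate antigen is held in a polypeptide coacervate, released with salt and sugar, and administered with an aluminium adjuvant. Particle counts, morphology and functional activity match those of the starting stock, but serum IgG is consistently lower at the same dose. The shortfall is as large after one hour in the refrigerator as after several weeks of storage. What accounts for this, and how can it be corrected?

The likeliest cause is carryover of coacervate polypeptide or release solution, which can leave fully active particles less immunogenic. A full deficit after one hour argues against storage damage. The mechanism is unsettled, so check each possibility.

1. Residual polyanion may compete for aluminium hydroxide, while salt, phosphate, citrate or possibly sugar can weaken adsorption. Spin the finished vaccine and compare free antigen with the stock formulation. Include a tube without adjuvant and check it by microscopy, since droplets can survive release and also sediment. If binding is lower, remove the polymer and exchange into dilute histidine with isotonic saline near pH 6.5 to 7.
2. Polypeptide may remain on the particles and mask epitopes without affecting morphology or activity. Compare zeta potential and antibody binding in solution. Separate by size exclusion while salt is high enough to dissolve all droplets, then desalt, since diluting first lets complexes reform.
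3. Processing may remove endotoxin or free nucleic acid that was boosting the stock's response. Assay both preparations and, if they differ, compare equally clean material, adding a defined adjuvant such as CpG if needed.

Run the adsorption check first, as it takes an afternoon. Then compare stock, stock in release solution, stock with release solution and polymers, released particles, and purified released particles in animals at matched doses. A deficit reproduced by spiking and rescued by purification confirms carryover. If purification is impractical, try shorter or charge patterned polypeptides that dissociate more easily, more aluminium within dosing limits, or a squalene emulsion, which needs no adsorption. These remedies are unproven, so judge them by antibody response.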